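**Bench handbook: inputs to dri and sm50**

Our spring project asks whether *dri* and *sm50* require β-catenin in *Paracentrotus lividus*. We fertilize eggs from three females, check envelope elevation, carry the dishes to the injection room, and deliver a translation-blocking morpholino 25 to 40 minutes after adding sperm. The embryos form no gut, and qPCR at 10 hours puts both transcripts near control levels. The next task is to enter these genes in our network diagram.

1. Leave the diagram unchanged for now. Both genes need β-catenin, but about 20 minutes of translation after fertilization activates them, and that protein survives the morpholino.
2. Repeat, injecting before adding sperm, because this prevents the initial burst. Expect both transcripts to collapse.
3. Inject siblings on the old schedule. The 20-minute figure comes from sparse photorelease data, so check it with our injections.
4. Compare by qPCR, since both groups will look animalized. Include *foxA*, whose fall by more than half shows that the later injection worked.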